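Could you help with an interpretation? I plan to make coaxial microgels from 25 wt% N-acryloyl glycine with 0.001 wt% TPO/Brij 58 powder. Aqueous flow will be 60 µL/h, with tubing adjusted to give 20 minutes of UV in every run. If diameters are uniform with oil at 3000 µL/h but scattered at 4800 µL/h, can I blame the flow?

Scattered sizes do raise the question of an overdosed ingredient, since forcing one step can cost you the product. In engineered microbes, a faster enzyme can yield less alcohol, possibly because a harmful intermediate accumulates. The equivalent here would be too much initiator powder: around 0.1 wt% can spoil uniformity, probably because its surfactant promotes jetting.

That requires a high loading, however, and yours is a hundredfold lower. At 0.001 wt%, steady dripping is attainable, and your monomer concentration and exposure support a good cure. The same mixture would also be giving uniform beads in your slower run. So yes, attribute the spread to the faster oil, and make your beads at 3000 µL/h with the recipe unchanged.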